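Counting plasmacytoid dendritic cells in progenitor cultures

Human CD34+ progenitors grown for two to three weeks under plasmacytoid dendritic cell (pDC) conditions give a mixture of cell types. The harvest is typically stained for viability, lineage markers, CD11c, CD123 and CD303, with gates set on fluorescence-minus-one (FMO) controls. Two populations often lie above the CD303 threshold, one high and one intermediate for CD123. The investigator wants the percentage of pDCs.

Before counting, test whether the intermediate population keeps its CD303 signal in human IgG combined with a commercial Fc blocker. These cells can bind antibody nonspecifically, probably through CD64, even after a conventional block. An FMO lacks the antibody and cannot reveal this. Including them inflates frequency by (high + intermediate)/high, potentially severalfold.

Divide the sample among no block, the usual block, purified human IgG, TruStain FcX, and IgG plus FcX. For cyanine tandems, also try IgG plus monocyte blocker. Begin with 2.5 µL of each blocker in 50 µL total, titrating the IgG. After 15 minutes at room temperature, stain without washing.

Among live, lineage-negative, CD11c-negative cells, compare CD303 intensity and percent positive in each CD123 population. Choose the condition that minimizes intermediate staining while sparing the high population, and count CD123-high cells that retain CD303. Intermediate cells that lose the signal are CD303-negative. If it persists, sort them and check CLEC4C mRNA before accepting it.

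The supporting evidence is narrow, so repeat this comparison for each culture system and conjugate.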